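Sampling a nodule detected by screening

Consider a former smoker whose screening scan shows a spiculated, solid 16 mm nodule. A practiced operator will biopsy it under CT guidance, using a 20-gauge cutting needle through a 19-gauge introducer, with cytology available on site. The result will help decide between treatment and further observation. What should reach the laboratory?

Cores alone overlook about one such cancer in ten. A cell block of material aspirated afterward is less sensitive, yet fails partly in other patients and recovers about half of those overlooked. The leading explanation is that aspiration picks up tumor when cores are meager or misplaced, though the credit could belong either to suction itself or simply to sampling again.

After coring, aspirate through the introducer if the patient is stable, and fix part in 10% formalin for a block, even with excellent cores. Accept malignancy in either specimen, and pursue this suspicious nodule if both are negative.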